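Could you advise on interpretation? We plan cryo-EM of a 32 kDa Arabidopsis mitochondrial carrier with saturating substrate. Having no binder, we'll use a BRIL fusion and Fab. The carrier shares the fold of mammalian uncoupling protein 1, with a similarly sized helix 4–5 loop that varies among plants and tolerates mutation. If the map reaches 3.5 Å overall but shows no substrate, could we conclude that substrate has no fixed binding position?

Not from that alone. Your resolution figure would describe an assembly of connected parts, of which the largest dominates alignment. When parts move relative to each other, the dominant one comes out crisp while small features elsewhere fade.

The Fab could therefore earn you 3.5 Å while bending at the BRIL junctions erases a well-ordered substrate. You would be attributing the construct's motion to the ligand. Look at the side chains lining the cavity: if they are missing too, absent substrate tells you nothing.

I would prepare an alternative now. When a relative has a nanobody against one short loop, grafting that loop can give side-chain detail that BRIL doesn't, probably because the attachment is stiffer. This rests on one carrier, so for your plant protein it needs testing.

Use the published uncoupling protein 1 complex as your guide. Replace about 20 residues spanning the helix 4–5 loop, joining where the backbones superpose, with no linkers or change of register. Match the nearby supporting residues too. Adapt the nanobody's framework for the universal anti-nanobody Fab, NabFab, then add that Fab and the nanobody that braces its elbow. Confirm normal transport and coelution of all four, and interpret the cavity only once its side chains are visible.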